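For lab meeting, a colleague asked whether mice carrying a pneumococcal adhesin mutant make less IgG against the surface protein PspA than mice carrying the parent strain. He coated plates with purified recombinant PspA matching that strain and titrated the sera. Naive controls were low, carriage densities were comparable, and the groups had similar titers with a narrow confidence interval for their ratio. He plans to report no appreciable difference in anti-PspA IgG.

His reading is sound. A null result in carriage serology needs a second look when plates are coated with broth-grown whole-cell lysate, which can underrepresent the antigens that pneumococci make in biofilms. Here the coating is one purified protein, and the question concerns that same protein, so growth conditions cannot shift the mixture of antigens in the wells. Adding biofilm lysate is unnecessary. He should compare log titers as usual, report the ratio of geometric means with its confidence interval, and keep the conclusion specific to PspA.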